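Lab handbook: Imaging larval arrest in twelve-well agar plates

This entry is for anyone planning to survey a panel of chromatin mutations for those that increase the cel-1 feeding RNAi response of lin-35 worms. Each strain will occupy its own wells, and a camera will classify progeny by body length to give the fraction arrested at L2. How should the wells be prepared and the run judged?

1. Seed OD600-matched cel-1 and vector cultures at 2:1 by volume. Prolonged feeding on undiluted culture arrests almost all lin-35 progeny, and imaging cannot reveal enhancement above that ceiling.
2. Rear parents on OP50 at 20°C, then feed first-day gravid adults the mixture for 24 hours. Keep this timing, since it may provide much of the weakening.
3. Move them to fresh mixture wells for 4 hours, then remove them. This synchronizes the progeny.
4. Incubate at 20°C and image each genotype when its vector wells reach adulthood, so slow growth is not counted as arrest.
5. Include the singles and a lin-35; hpl-2 control. Expect about 5% arrest in lin-35 and about half in that double. A rule demanding a mid-range baseline would wrongly fail this run.
6. Before altering the mixture, compare lin-35 on 100%, 67%, 25% and 0% cel-1 with one schedule. This shows whether fine or wide steps are needed.
7. Accept runs in which the controls separate, and retest doubles that clearly exceed both their singles.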